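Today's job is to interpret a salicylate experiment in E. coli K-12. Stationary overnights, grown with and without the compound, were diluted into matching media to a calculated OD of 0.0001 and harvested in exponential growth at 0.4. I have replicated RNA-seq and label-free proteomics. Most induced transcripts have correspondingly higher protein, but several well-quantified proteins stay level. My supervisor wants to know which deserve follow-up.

The natural first move is to shortlist those genes for post-transcriptional regulation, and here that is right. I would hesitate after only one or two doublings, because an untreated overnight can induce a treatment's targets and pass the proteins on, even with matched media. But growth from 0.0001 to 0.4 is about twelve doublings, leaving one part in 4,000 inherited. Even a twentyfold starting level would add only about half a percent. I will confirm the flat proteins by targeted measurement, then test their translation and degradation rates.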